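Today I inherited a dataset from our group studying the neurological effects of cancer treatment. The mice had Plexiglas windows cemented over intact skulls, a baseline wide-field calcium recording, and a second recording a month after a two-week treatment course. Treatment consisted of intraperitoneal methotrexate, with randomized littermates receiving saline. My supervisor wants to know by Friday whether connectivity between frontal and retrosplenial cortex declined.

Can I trust the baseline? I would hesitate if the course had included cranial X-rays, which may degrade an installed Plexiglas and cement window in treated animals only. These mice had injections alone, so that concern does not apply, and the before-and-after design stands.

After routine quality checks and hemoglobin correction, I will correlate the two regions' time courses and apply Fisher's z transform. I will subtract each mouse's baseline from its follow-up, then compare those changes between methotrexate and saline, treating each mouse as one observation.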